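An analytical step can change a reactive molecule into something else, which is then reported as though it had always been there. For instance, protein subunits linked by polysulfide treatment can show up as separate, tagged subunits after labelling for a gel. The labelling probably cleaves their sulfur link. Crosslinking is underestimated, and an untagged portion is needed to reveal how much the procedure changed.

**Exercise**

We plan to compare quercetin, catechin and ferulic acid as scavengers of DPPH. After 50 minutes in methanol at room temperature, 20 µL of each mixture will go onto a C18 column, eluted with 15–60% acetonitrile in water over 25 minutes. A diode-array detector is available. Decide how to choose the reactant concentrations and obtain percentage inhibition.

**Solution**

The radical corresponds to the sulfur link, the chromatography to the labelling, and reduced DPPH-H to the separated subunits. The comparison tells us to examine what the procedure does unaided. The particular fact to learn is that water-rich gradients consume DPPH, more so as water content rises, and the most aqueous can erase it even at 1 mM. Subtracting a similar amount from control and sample makes their percentage difference too large, so all three compounds would be overrated.

We cannot omit the separation as one omits a tag, so we omit the antioxidant. Inject DPPH at 0.5, 1, 1.5, 2, 2.5 and 3 mM under the stated conditions. Plot radical area at 517 nm over DPPH-H area at 330 nm, and work beyond the bend, confirming that the detector is not saturating. If 2.5 mM qualifies, mix five volumes of 3 mM DPPH with one of 3 mM antioxidant. Calculate inhibition at 517 nm as 100 × (control area − sample area)/control area.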